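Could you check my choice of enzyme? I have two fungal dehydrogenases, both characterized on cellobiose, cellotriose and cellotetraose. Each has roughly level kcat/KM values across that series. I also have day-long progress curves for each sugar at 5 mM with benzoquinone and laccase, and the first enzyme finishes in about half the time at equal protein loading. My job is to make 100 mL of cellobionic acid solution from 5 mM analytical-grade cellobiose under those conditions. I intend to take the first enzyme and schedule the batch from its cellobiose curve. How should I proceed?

A single-sugar progress curve is a good guide to a reaction containing that same sugar under the same conditions. It becomes an uncertain guide when different chain lengths compete for the enzyme, because longer ones may then be oxidized first despite similar individual kinetics. Your feed is pure cellobiose, so there is no such competition. Use the first enzyme and plan from its curve, as you intended.

1. Read off the time at which your existing cellobiose curve reaches the conversion you need. That curve already includes acceptor regeneration and any slowing as acid accumulates, so it can serve directly as your schedule.

2. Dissolve 0.5 mmol of cellobiose, about 171 mg, for a final volume of 100 mL. Match the buffer, pH, temperature and benzoquinone concentration of the earlier run.

3. Multiply the earlier amounts of dehydrogenase and laccase by the ratio of the new volume to the old one. If the stocks have been stored for long, assay them first and dose by activity.

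4. Use a roomy flask and shake it well. Laccase consumes oxygen, and a larger volume can be harder to aerate than a small vial. Check the pH occasionally, since you are making an acid.

5. Take one sample about halfway through and another at the expected finish. Quantify cellobiose and cellobionic acid against their own standards, then divide the molar concentration of acid by the sum of the two. That sum should stay near 5 mM.

6. If conversion lags behind the earlier curve, check aeration and pH and allow more time. When it meets your target, remove the enzymes by ultrafiltration and carry on with your normal cleanup.

The cellotriose and cellotetraose data play no part in this decision, and you do not need any further selectivity measurements before starting.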